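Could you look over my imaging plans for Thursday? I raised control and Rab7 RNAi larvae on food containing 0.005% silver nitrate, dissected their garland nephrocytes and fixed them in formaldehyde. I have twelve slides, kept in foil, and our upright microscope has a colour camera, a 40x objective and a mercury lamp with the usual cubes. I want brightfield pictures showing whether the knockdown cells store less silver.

Add a timed UV exposure before every photograph. Straight out of the foil, silver inclusions may be only yellowish, so your controls could look almost as empty as the knockdown. Brief UV turns them permanently brown.

1. Warm up the mercury lamp, and find and focus a cluster in brightfield.
2. With the 40x in place, illuminate it through the DAPI cube for about 10 seconds.
3. Close the shutter and take a brightfield focus stack, using fixed camera settings chosen on a control that has already browned.
4. Repeat for every cluster, even apparently empty ones. Leave the attenuation and fluorescence field diaphragm unchanged, and avoid overlapping exposures, because colour depends on light received as well as on silver.

Ten seconds has worked with a 100 W lamp but is not a proven optimum. First photograph a spare control at 0, 5, 10, 20 and 40 cumulative seconds, and adopt the time at which darkening stops. Cells from larvae raised without silver should show no brown granules after the same treatment. Describe the difference qualitatively, since darkness is not known to be proportional to silver content.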